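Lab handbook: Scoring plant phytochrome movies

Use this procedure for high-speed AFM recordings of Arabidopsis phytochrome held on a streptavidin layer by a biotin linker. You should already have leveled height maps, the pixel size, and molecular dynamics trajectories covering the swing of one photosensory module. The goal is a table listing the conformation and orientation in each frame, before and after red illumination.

1. Cluster snapshots to below 2 Å RMSD within states and above 3 Å between them. Keep thousands, so training includes variation within states.

2. Render clean images with varied poses and tips, because both vary experimentally.

3. Render a partner for each, redrawing Gaussian offsets from the initial pose on every line. Start with standard deviations of 0.9 nm laterally, 2.5° in tilt and 5° in-plane, capped at 1.2 nm, 5° and 10°. Add 0–0.3 nm white noise. This step matters most: phytochrome moves during scanning, and static templates fit its roughened boundary at the module's expense.

4. Increase the offsets until they cover your roughest frames, since distortion far beyond training can spoil about half the assignments.

5. Train a vision transformer to classify and denoise at least a million min–max-scaled images, minimizing 100 × mean squared error plus cross-entropy to reward both tasks.

6. Classify centered, cropped, background-zeroed frames. Then orient only the assigned state's central structure against the denoised image, so tilt cannot compensate for a wrong state.

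7. Test on distorted held-out trajectories, merge confused states, and compare populations with independent evidence, because experimental validation remains limited.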